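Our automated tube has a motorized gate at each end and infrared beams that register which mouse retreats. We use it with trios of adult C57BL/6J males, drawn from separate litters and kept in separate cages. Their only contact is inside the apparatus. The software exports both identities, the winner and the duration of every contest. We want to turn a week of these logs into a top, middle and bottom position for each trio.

The usual approach is to sort animals by logged wins, but this produces an order even when none exists. Three pairings have eight possible outcomes, six of which form a perfect ladder. Coin flips therefore give a tidy hierarchy three times in four.

Consider what generates a log entry. A retreat reflects rank when the pair has a relationship to express. Cagemates already have one. Separately housed strangers probably get too little territorial contact in a tube to build one, so expect a week of frequent reversals, however precise the sensors.

It follows that the relationships must be built first. Match males within two weeks of age and about two grams, and house them alone from five to seven days beforehand until the end. Under dim red light, have each mouse visit each opponent's home cage for 30 to 60 minutes. A trio needs 3 × 2 = 6 visits.

Yielding is relative to an opponent, so its measure should be too. Add up time spent fleeing, avoiding, curling up and fending upright, and compute A/(A+B) from the two animals' totals. A high value forecasts a low position better than raw seconds do. Neither attacks nor weight among matched animals is a useful guide.

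Now use the apparatus for seven days or more, with two round robins daily and the order reversed in the second. Real relationships imply repeated outcomes. Plot Elo ratings, which move most after upsets. Score successive rankings from zero, when all positions change, to one, when none does. Count each pair's consecutive repeats, capped at three and reset to zero on reversal. Both scores should exceed coin-flip simulations, and ranks should hold for four round robins before any manipulation.

Support comes from C57BL/6J males in a single laboratory, and others report mixed outcomes. Check the benefit on your rig with time-matched trios that receive no visits.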